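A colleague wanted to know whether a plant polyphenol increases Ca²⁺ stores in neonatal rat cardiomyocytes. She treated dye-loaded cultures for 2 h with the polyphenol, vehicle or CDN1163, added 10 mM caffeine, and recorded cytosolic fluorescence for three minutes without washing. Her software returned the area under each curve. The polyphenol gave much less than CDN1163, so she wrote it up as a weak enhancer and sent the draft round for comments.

The verdict is premature, because CDN1163 may owe much of its area to delayed Ca²⁺ removal. In HL-1 cells it can extend half-decay from seconds to tens of seconds, which SERCA activation alone need not do. Even its peak may be inflated. Whether rat cells behave likewise is uncertain, but her traces can tell her. She should rescore each well as 100 × ΔF / mean same-plate vehicle ΔF, taking ΔF as peak minus baseline, and time the fall from peak to half that height. A raised peak with vehicle-like decay supports greater loading. Markedly slower wells are confounded.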